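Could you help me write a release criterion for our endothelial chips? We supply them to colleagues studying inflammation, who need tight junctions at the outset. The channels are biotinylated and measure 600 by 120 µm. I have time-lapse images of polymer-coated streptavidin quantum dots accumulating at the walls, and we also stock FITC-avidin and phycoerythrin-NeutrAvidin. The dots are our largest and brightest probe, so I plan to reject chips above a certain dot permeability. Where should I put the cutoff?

Base the cutoff on avidin. Your dots appear to travel through cell bodies, so their size does not make them a strict test of junctions. A healthy monolayer can show an apparent dot permeability around four times its avidin permeability, and your proposed rule could discard good chips.

I would build the criterion this way.

1. Validate the readout in empty channels. Signal must scale linearly with concentration, and the coating must have binding capacity well beyond what a test delivers.
2. On representative chips, perfuse each tracer at about 0.1 µM in 1% albumin and measure the luminal signal, I₀.
3. Collect substrate images every two minutes for roughly twenty minutes, with a short flush before each one.
4. Convert the slope of the accumulating signal, I, using P = (dI/dt)(V/A)/I₀. Both signals must report amounts in one segment. Your V/A is 600 × 120/[2(600 + 120)] = 50 µm, or 0.005 cm.
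5. Map the deposits against cell outlines and nuclei. Diffuse dots across cell bodies suggest a transcellular path, while lines and corner spots mark junctional passage. On chips you can sacrifice, finish with 10 nM platelet-activating factor to expose protein leak sites and obtain a leaky reference.
6. Place the avidin cutoff between your resting and stimulated ranges, provided they separate. Use the ratio of the two protein permeabilities to follow size selectivity, since those probes share a route.

If you keep the dot value on the release sheet, label it apparent until a biotin-free chip or cell removal shows that the dots reached the coating. Dots lodged in thin cytoplasm look much the same. When dot values rise without a change in avidin, stain the glycocalyx with lectin, as damage there may be responsible.

The fourfold figure rests on limited evidence, so establish the ratio for your own cells and dot formulation.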